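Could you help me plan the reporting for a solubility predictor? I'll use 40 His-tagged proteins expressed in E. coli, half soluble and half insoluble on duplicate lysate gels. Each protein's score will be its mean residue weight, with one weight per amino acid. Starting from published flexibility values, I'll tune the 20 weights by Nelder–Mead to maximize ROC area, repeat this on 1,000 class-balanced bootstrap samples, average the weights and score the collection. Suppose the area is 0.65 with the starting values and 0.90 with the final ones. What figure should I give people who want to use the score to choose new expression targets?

It is tempting to quote 0.90, since averaging over 1,000 bootstrap fits sounds like protection against overfitting. But you are tuning 20 weights on 40 proteins and then scoring those same proteins. Each appears in about 63% of the bootstrap samples, so its label has helped shape the averaged weights. With only two proteins per weight, even random labels could give a training area of roughly 0.8–0.9, and close relatives would reduce the independent information further.

So 0.90 should be reported only as the training fit, and you don't yet have a figure for new targets. The 0.65 is a fair estimate for the untuned weights, though its 95% interval is roughly 0.48–0.82, and tuning may not have improved on it.

Cluster the proteins by sequence similarity, hold out whole clusters, and repeat the entire tuning and averaging procedure within each training fold. Give users that held-out area with its uncertainty or, better, the area from testing frozen weights on new, unrelated proteins.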